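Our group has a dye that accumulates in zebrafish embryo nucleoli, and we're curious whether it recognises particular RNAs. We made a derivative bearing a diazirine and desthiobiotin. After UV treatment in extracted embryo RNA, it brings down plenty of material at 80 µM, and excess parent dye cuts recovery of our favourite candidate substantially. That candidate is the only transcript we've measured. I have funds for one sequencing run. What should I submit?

Remake the derivative with a small alkyne, crosslink it, and click desthiobiotin on afterwards. Submit those pulldowns in triplicate beside a matched diazirine-alkyne control containing no dye. Your generous yield may partly reflect the tag or linker sticking to bystander RNAs and being fixed there by UV, which can drown out genuine targets. Displacing one candidate cannot exclude this. Late tagging will forfeit around half the material, a reasonable price for lower background. The effect has been examined for very little chemistry, so first verify by RT-qPCR that your candidate outstrips two unrelated transcripts.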